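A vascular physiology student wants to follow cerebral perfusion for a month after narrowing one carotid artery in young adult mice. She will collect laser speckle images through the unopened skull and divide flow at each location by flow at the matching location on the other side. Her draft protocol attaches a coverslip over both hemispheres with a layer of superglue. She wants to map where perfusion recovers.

**1. The laser must cross a layer of superglue. Why does that matter?**

Cyanoacrylate sets on its own, as does methacrylate cement, and can preserve bubbles and drying flaws. These appear black in flow maps of 1/K², where K is local standard deviation divided by mean intensity. They can resemble poor perfusion, and a flaw on either side ruins the ratio.

**2. How should she attach the glass?**

She should use NOA61, which remains workable until exposed to UV. She places a small central drop on clean, dry bone, lowers the coverslip and tops up from the sides. Most importantly, she removes all bubbles under a microscope before covering the eyes and curing.

**3. Would chemically clearing the bone make the month's measurements more reliable?**

It is unlikely to help. EDTA does not noticeably reveal more vessels, and skulls treated with urea and detergent often turn cloudy within weeks. Even NOA61 has a mixed record across laboratories, so she should first follow windows weekly in mice with normal carotids, watching for dark patches and fading vessels.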